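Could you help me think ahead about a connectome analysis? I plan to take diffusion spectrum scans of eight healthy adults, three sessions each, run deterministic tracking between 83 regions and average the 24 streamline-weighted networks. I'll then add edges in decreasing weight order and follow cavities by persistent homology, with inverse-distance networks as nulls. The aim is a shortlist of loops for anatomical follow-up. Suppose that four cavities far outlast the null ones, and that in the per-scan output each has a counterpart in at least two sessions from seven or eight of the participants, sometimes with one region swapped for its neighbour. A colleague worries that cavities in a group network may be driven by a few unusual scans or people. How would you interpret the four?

Let's start with what persistent homology relies on. It grew up on point clouds, where every pairwise distance is known and a hole means empty space. We have streamline weights, so a cavity means a ring of strong connections whose cross-links are too weak to fill it until later. The calculation needs only an ordering of edges, which we have, but its meaning depends on that ordering reflecting anatomy.

Could a few unusual scans have set the order? Averaging can certainly let a huge weight dominate, or assemble a ring from edges that no one person has together. But then the loop should be missing from most individual networks. We find each one repeatedly in seven or eight people, and a handful of outlying scans cannot produce that. Swapping a region for its neighbour is also unsurprising, because several routes can encircle the same cavity, and parcel boundaries shift relative to tract endings.

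The assumption we have tested less is that a weak edge is really weak. Deterministic tracking tends to lose long and crossing fibres, and it can lose the same ones in everybody. Diffusion spectrum imaging helps with crossings, but one missed strong cross-link could still prolong a cavity. The inverse-distance nulls show that proximity alone does not explain our loops, without checking the tracking. That leaves a question about each loop, which is what the anatomical follow-up is there to answer.

So we can read the four as reproducible features of these participants' tractography networks, unlikely to be driven by outliers, and put all four on the shortlist. For each, we should list the ring's regions, the neighbouring substitutes and the edges that finally fill it. We can then check both that the ring's tracts exist and that its cross-links really are sparse.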